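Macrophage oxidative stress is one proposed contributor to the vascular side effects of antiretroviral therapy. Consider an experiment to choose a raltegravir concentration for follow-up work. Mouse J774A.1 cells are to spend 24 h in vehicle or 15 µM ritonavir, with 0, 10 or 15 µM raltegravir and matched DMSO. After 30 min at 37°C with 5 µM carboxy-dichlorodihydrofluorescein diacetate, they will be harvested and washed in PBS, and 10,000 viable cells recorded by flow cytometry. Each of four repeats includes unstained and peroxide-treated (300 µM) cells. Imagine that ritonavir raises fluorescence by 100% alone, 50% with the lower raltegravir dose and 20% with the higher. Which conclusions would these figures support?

Your signal depends on how much probe the cells hold as well as how much they oxidise. The diacetate enters passively and is cleaved by abundant esterases, so a loading artefact would require ritonavir to double that process and raltegravir to undo most of it. That is unlikely, and your raltegravir-only groups would expose a general reduction in loading.

Export deserves more thought, because the fluorescent product leaves through MRP transporters, which ritonavir can inhibit. However, doubling the signal over 30 minutes would require roughly a complete block of export with a half-time near 15 minutes, or a partial block of much faster export. Raltegravir would then have to restore it, which it has no obvious reason to do. Retention could contribute, but is a poor explanation for the whole pattern. Oxidation-insensitive carboxy-dichlorofluorescein diacetate would measure its share.

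The figures would support ritonavir increasing oxidant activity in viable J774A.1 cells, with raltegravir removing about 50% of the excess signal at 10 µM and 80% at 15 µM. Take 15 µM forward as the better tested concentration, provided viability is comparable. These percentages describe relative probe oxidation, and would not identify the oxidant, establish the mechanism or demonstrate vascular protection.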